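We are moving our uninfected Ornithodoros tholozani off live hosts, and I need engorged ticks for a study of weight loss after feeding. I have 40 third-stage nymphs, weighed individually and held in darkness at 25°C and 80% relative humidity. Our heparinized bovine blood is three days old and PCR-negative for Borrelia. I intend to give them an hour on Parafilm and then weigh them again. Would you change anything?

A short membrane meal is the standard choice, and its weakness is that larvae of this species seem too small to attach, so they need overnight immersion in blood. Your ticks are third-stage nymphs, which feed through membranes, so go ahead as planned. Coat the side of the Parafilm facing the ticks with lipids from acaricide-free dog hair, and let the solvent evaporate completely. Feed five nymphs at a time over 1.5 mL of blood at 37°C for an hour, then take your second weights.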